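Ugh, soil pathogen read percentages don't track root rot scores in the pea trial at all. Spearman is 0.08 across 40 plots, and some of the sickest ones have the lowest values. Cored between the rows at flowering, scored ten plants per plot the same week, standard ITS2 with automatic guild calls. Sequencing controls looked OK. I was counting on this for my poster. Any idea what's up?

My best bet is that your assay missed the culprit. Aphanomyces euteiches and Pythium, two major causes of pea root rot, are oomycetes, which standard fungal ITS2 primers largely miss. Run qPCR for A. euteiches on your existing DNA, adding Pythium if you can, with a tenfold dilution to check for inhibition.

Next likeliest is sampling location, since pathogens concentrate in and around roots and soil between rows can miss them. If you can still get roots, test those from the five sickest and five healthiest plots. Honey-brown, soft roots with oospores under the microscope suggest Aphanomyces or Pythium, while reddish-brown to black lesions suggest Fusarium.

The guild total may also bury the signal, because it includes pathogens of other crops and can omit Fusarium when it has multiple guild labels. Check that today, then plot Fusarium solani, F. avenaceum and Didymella separately against the scores, as far as ITS2 resolves them. If nothing shows up, map the scores against wet or compacted ground and send roots to a diagnostic clinic.

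You still have a poster. Show the scatterplot with its confidence interval (roughly −0.24 to 0.38) and conclude that fungal pathogen share in bulk soil was a poor indicator of root rot in this trial. Even a small root qPCR comparison would make a good second panel.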